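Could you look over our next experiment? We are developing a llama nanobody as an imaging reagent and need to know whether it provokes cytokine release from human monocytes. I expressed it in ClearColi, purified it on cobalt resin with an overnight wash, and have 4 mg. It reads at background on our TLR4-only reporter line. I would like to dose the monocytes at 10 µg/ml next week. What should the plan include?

Include a polymyxin B cleanup first. Your reporter excludes only TLR4 activity, and ClearColi preparations can carry other monocyte stimulants, probably lipoproteins, through long washes. The resin can strongly reduce their activity.

Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, adjust to 1 mg/ml, and reserve some untreated nanobody. For each milligram, wash 200 µl of resin twice with endotoxin-free PBS, then rotate it with the protein for 8 hours at room temperature. These conditions have little testing behind them, so check stability and recovery on a small portion. Remove the beads, sterile-filter, remeasure and freeze aliquots.

Next, titrate treated and untreated nanobody at matched concentrations around 10 µg/ml on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Read viable-cell fluorescence after 24 hours, alongside buffer, ultrapure LPS and synthetic lipopeptide. Lines with little CD14 may barely register the contaminants despite detecting the lipopeptide well.

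Proceed when your dose matches buffer; otherwise, use fresh resin or mammalian expression. Check any cytokine release against an identically processed empty-vector preparation.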